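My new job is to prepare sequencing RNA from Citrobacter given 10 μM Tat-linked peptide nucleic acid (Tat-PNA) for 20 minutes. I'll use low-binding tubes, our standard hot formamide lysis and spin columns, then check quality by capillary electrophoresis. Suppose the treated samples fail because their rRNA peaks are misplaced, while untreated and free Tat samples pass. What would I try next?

The passing samples would show only that the method suits those samples. Adding a treatment changes what enters a procedure, and the procedure may then misrepresent perfectly sound material. I could discard good cultures, or blame the conjugate for destroying ribosomes, when my lysis was responsible.

There is a precedent in Salmonella. Tat-PNA treatment followed by hot formamide displaces 23S and 16S on gels, even after columns, while lysozyme extraction does not. Free Tat doesn't reproduce it. With the cause unknown, I can only suspect the same in another genus and instrument.

I'd therefore vary the lysis first, splitting cultures treated with each intact conjugate, including a scrambled one. Half would get formamide. Half would get RNAprotect, pelleting, 5 minutes in TE with 0.5 mg/mL lysozyme, 3.5 volumes of RLT and ethanol to 60%. Both would go through miRNeasy columns. If lysozyme restores the peak positions, I'll use it for the whole series.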